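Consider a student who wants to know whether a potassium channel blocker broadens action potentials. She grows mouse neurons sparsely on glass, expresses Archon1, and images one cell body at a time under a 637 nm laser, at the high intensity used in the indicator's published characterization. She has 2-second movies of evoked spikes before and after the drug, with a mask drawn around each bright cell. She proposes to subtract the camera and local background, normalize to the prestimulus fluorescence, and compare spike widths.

Should we let her rely on Archon1's reputation for stability? Recall where that reputation misleads. When a lamp or LED excites the indicator weakly and you average over a patch of tissue, the baseline can sink by several percent in a few seconds, possibly because other fluorescent material is fading. Photostability measured in laser-lit cells tells you little about such a recording.

Now look at her light source and her sample. She has individual cells on glass under a strong red laser. Those are the conditions that the published figures describe, and she has no mass of surrounding tissue in her average. She can reasonably expect little fading over 2 seconds.

So she goes ahead as proposed. She subtracts the background, takes the prestimulus mean as F0, and calculates (F − F0) / F0, reading the traces over as she normally would. She then measures each spike's width at half its height, averages within each cell, and compares the paired values before and after the blocker. Her ordinary baseline is appropriate for this experiment.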